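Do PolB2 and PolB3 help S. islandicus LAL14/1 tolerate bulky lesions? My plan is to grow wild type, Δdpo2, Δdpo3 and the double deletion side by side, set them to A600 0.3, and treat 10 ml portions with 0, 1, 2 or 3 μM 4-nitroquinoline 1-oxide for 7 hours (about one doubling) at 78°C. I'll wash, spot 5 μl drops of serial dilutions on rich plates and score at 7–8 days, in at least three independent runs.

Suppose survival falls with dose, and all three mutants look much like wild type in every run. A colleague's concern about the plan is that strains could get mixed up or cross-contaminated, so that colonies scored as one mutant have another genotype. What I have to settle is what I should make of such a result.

Your colleague's concern is worth sizing against the pattern you would have. Swapping labels among the four strains would move a sensitive phenotype to the wrong name, but you would still see it somewhere. To hide it, every sensitive strain would have to be replaced or substantially contaminated by a resistant one in every run. Trace contamination would not do that: 1% wild type in a very sensitive culture would still leave survival about a hundredfold below wild type. A wrong master stock could persist across runs, but nothing here suggests one, and routine PCR of both loci in the starting cultures would settle it.

I would also ask whether the treatment really challenged the cells, given seven hours at 78°C and a compound that needs metabolic activation. The dose-dependent fall in survival answers that. Even if some compound decays, enough acts to kill cells, and all strains receive the same exposure side by side.

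The main limit is resolution. Spot dilutions readily reveal tenfold differences but can miss roughly two- or threefold ones, and scoring at 7–8 days can hide a delay in recovery. That restricts how small an effect you can exclude without undermining the comparison.

I would take the result at face value: PolB2 and PolB3, individually or together, make no major contribution to survival after 4-nitroquinoline 1-oxide under these conditions. The double deletion is especially informative because it argues against the two simply covering for each other. Repair or other tolerance routes, possibly involving Dpo4, are evidently sufficient. You can report that with the usual genotype confirmation, while leaving open a role in damage-induced mutagenesis or with other lesions, which this assay does not measure.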